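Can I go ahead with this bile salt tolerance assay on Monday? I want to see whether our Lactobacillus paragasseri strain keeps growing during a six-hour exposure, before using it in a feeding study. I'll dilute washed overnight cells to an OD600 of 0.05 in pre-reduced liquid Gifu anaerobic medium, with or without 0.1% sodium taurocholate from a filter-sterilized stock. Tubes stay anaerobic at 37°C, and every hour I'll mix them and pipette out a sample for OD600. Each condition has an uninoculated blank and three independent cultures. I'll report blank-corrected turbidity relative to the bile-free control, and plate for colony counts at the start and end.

Turbidity stands in for growth only if cells are what scatter the light. Lactobacillus paragasseri commonly has bile salt hydrolase activity and acidifies its medium, so could it produce a bile acid precipitate that an uninoculated blank would miss?

The particular salt matters. Taurocholate itself stays soluble at any pH this culture will reach. Deconjugation releases cholic acid, which is considerably more soluble than the deoxycholic acid responsible for the familiar heavy precipitates. At 0.1%, there is only about 1.9 mM available, so clouding would require both extensive hydrolysis and substantial acidification. Gifu medium contains much less glucose than MRS, and six hours from an OD of 0.05 gives limited opportunity for both. Some late haze remains possible, but it is unlikely to dominate the curve.

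Would it mislead you if it happened? The starting and final colony counts are indifferent to precipitate, so rising turbidity without a rise in viable cells would be exposed. They also protect against bile changing cell shape or light scattering. Chaining or clumping can depress counts, but a clear increase would still answer your question about continued growth.

What about the handling? Washing removes spent medium and its acid, filter sterilization avoids heating the bile salt, and separate blanks account for the colour of each medium. Mixing before sampling deals with settling. Brief oxygen exposure is a small concern for an aerotolerant organism in pre-reduced medium, and both conditions are sampled alike. Overnight cells may lag initially, but the bile-free cultures will show how much growth was achievable in the time. Three independent cultures are reasonable for a descriptive test like this.

The result will describe growth in 0.1% taurocholate, which is a milder challenge than mixed intestinal bile. That is the exposure you set out to test, and the design already includes an independent readout for its most plausible artefact. Go ahead on Monday as written.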